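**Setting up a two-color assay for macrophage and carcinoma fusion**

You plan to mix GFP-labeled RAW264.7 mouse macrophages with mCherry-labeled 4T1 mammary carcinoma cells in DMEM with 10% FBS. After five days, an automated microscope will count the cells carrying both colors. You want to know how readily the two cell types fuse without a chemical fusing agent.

**Possible problem.** A low count in 10% FBS may reflect the medium. When RAW264.7 cells are paired with at least one rat lymphatic endothelial line, double-positive cells stay below about 2% of the endothelial cells in serum, but approach a third in serum-free medium with BSA. Carcinoma cells may behave differently, so try both media before judging this pair.

**Procedure.**

1. Seed co-cultures and carcinoma-only wells in a 12-well plate, at 1 mL per well. One macrophage per 2.5 partner cells is a starting ratio borrowed from the endothelial assay.
2. Allow overnight attachment in DMEM with 5% FBS.
3. Rinse three times with DPBS.
4. Give half the wells of each kind serum-free, low-glucose DMEM with 1% (10 mg/mL) low-endotoxin, fatty-acid-free BSA. Give the others DMEM with 10% FBS.
5. Incubate for five days. Avoid adding a little serum or refeeding frequently, since the signal might not survive either change.
6. Add Hoechst and a viability dye. Record live carcinoma cells and double-positive cells per well.
7. Examine 50–100 double-positive cells at high magnification, with the starved carcinoma-only wells as your reference.

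**Interpretation.** Starvation could kill carcinoma cells, which would raise the percentage by reducing its denominator. Macrophages could also eat the red debris and register as living, single cells with two colors. Look for both labels spread through one cytoplasm that contains multiple intact nuclei.

**Action.** If only the percentage increases, or the red label sits in spots or vacuoles, score confirmed hybrids alone and test shorter starvation or low serum. If the BSA wells contain more double-positive cells and most meet the imaging criteria, adopt BSA medium for the carcinoma assay.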